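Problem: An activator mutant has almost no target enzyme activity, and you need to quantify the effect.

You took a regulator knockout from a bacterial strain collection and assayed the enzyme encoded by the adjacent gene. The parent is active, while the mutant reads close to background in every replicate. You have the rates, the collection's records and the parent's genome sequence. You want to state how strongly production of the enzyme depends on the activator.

Find out which DNA the strain has lost before interpreting the rates. Collections were built from the annotations of their day, and a deletion can run into the next gene. A strain with a broken target appears completely dependent on the activator even if the true dependence is zero. Further replicates only repeat the error.

1. **Map the deletion.** Find the homology arms of the construction primers in the parent genome. Everything between them was replaced. Without primer records, sequence both cassette junctions.

2. **Inspect both strands.** Use the current annotation to look for lost coding sequence, ribosome binding sites, promoters and regulator binding sites.

3. **Decide whether the strain is usable.** If the target and its control region are intact, go to step 5. Otherwise, report a combined disruption that cannot measure regulation. Excising the cassette will not bring the DNA back.

4. **Rebuild.** Delete within the regulator's coding sequence, spare the intergenic region, and sequence the junctions. If control elements are poorly mapped, begin one deletion just after the start codon and another farther inside. Agreement supports regulation, while disagreement suggests a local effect or residual regulator function.

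5. **Assay the strains together.** Include the parent, a target knockout, knockouts of co-regulated genes and an unrelated knockout carrying the same cassette.

6. **Calculate.** The dependent fraction is (parent − clean regulator knockout) / (parent − target knockout). If other enzymes contribute unequally across strains, measure the regulator mutant's background in a double mutant lacking regulator and target.

7. **Test rescue.** The regulator alone on a plasmid should restore activity only if the target is intact.

The last two steps rest on general genetic reasoning. The evidence for overlap comes from one locus, *E. coli yqhC* and *yqhD*, and does not establish how often it happens. Your own map will settle your case.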